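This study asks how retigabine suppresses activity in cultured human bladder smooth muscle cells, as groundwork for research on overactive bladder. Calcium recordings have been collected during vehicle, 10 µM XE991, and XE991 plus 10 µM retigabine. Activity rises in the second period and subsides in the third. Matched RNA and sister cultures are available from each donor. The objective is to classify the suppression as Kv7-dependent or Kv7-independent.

Classification will depend on measured block. Persistence in XE991 is insufficient by itself, because 10 µM spares approximately half the current of channels containing Kv7.5, enough for retigabine to raise it past control levels. The same treatment leaves little Kv7.4 current to restore.

We will first profile subunits by quantitative PCR, with immunostaining as qualitative support. Sister cultures will then be clamped to obtain Kv7 current under vehicle (Iv), blocker (Ix) and the combination (Ir). The primary quantities will be the surviving fraction, Ix/Iv, and recovery, (Ir − Ix)/(Iv − Ix). Cells expressing Kv7.4 will provide a sensitive reference.

Evidence for rescue is mixed across laboratories and rests largely on transfected channels at −20 mV. We will therefore check it in our cells, both at that voltage and near rest.

Recovery close to or above one, together with repolarization as calcium activity ends, will be classified as consistent with Kv7 mediation, without excluding additional actions. Suppression should then weaken as block deepens. Suppression that persists under confirmed, nearly complete block will be classified as probably Kv7-independent.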